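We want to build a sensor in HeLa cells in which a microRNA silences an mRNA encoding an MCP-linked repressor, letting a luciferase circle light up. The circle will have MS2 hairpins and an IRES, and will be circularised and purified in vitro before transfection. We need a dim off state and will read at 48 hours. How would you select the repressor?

Best answer: People often worry that the fusion will disturb backsplicing, but your circle is finished before it enters the cell.

The harder matter is that you need a protein to act on a target lacking the features that many repressors normally attack. It is natural to rule those repressors out, yet forced proximity can make the missing substrate irrelevant, probably because they summon other factors. With no cap or tail in sight, you might reach for YTHDF2, get a bright background, and blame the sensor design.

Select on demonstrated silencing. MCP fusions of CNOT7 and DCP1A can each lower synthetic-circle expression by upwards of 90%, compared with around 40% for YTHDF2 in the rather different setting of plasmid-derived circles. Enzyme activity won't rank them for you, as inactive CNOT7 represses and DCP2 doesn't on plasmid reporters.

Test both fusions as capped, tailed mRNAs before adding microRNA sites. Start at 6:1:1 with your circle and a hairpin-free reference circle, aiming for about a tenth of the normalised Flag-MCP signal. Then titrate down to the lowest effective dose, so that the microRNA has less repressor message to overcome.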